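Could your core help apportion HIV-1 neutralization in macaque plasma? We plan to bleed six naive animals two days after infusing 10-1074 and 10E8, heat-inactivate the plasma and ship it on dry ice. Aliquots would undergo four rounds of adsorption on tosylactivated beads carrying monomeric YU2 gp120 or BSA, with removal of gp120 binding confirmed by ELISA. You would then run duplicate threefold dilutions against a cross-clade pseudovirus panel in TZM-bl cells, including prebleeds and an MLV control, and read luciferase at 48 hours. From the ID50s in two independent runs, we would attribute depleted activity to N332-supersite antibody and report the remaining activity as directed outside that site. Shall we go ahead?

Adsorption with monomeric gp120 separates antibodies according to whether their epitopes exist on the isolated subunit. In plasma from an infected animal, it would remove antibodies to the CD4 binding site, V3 and other regions together, so assigning the loss to N332 would require a glycan-knockout comparison. These animals, however, are naive and received two known antibodies, and two days is too soon for a meaningful response against the infused proteins.

The question is therefore whether the beads separate this particular pair. Antibody 10-1074 recognizes the N332 glycan and V3 base, which are present on conventionally produced YU2 gp120 without any need for a trimer. In contrast, 10E8 recognizes the membrane-proximal region of gp41, which gp120 lacks. Specifically depleted activity should thus belong to 10-1074, and a mutant adsorbent would add little.

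Coupling could damage some epitopes or leave too little capacity, but four rounds with ELISA confirmation make substantial carryover unlikely. Dilution and nonspecific loss of 10E8 are accounted for by the matched BSA beads, and covalent attachment limits gp120 leaching. Both IgGs should tolerate ordinary heat inactivation and frozen shipment, while prebleeds and MLV reveal nonspecific plasma inhibition.

Relatively rapid clearance of 10E8 could leave weak residual activity, although sampling on day two limits this. Against viruses highly sensitive to 10-1074, that antibody may account for nearly the whole titer, while resistant viruses should show little depletion. Both patterns would be real features of the plasma. The ID50 comparison gives approximate shares for each virus, with any residual titer below detection providing an upper bound.

Go ahead as planned. The risk of misattribution appears low, and confidence is high that, in this defined mixture, depleted activity represents the N332-supersite antibody and the remaining specific activity is directed outside that site.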